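Does a blank spot mean that there was nothing to bind? Biochemists test proteins against lipids dotted on a membrane, and coating that membrane with blocking protein beforehand can erase real binding, possibly because the bulky blocker covers the small lipid heads. Any probe reports only what it can touch.

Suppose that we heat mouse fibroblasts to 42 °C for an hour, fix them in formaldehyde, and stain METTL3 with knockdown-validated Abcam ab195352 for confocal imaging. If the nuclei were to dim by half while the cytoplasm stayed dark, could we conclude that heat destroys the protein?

Here too, absence would be inferred from one probe's failure to bind, although a covered target looks the same. The antibody corresponds to the test protein, and cytoplasmic partners, conceivably, to the blocker. Export could then pass for destruction. Unlike a blocker, however, such a cover cannot be avoided by changing the order of additions.

The conclusion would be unsafe. In immunofluorescence, ab195352 largely misses cytoplasmic METTL3, despite passing knockdown validation and detecting both pools on western blots. Masking is unproven, but suspect the same blindness in these fibroblasts. Stain with Proteintech 15073-1-AP, check that it tracks tagged METTL3 in the cytoplasm, and blot whole-cell, nuclear and cytoplasmic lysates with purity markers. Destruction should lower the total, whereas export should preserve it and enrich the cytoplasm.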